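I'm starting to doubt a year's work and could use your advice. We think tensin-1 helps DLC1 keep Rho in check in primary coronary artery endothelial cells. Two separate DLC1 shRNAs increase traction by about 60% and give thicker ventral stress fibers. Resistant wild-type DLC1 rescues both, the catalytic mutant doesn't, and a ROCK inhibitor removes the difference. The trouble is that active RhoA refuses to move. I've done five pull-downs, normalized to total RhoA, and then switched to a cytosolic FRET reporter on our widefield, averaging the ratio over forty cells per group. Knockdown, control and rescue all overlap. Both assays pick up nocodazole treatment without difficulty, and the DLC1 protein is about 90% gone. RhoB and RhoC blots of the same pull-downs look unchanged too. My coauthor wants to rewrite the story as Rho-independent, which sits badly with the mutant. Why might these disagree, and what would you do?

My best bet is that DLC1 controls a small RhoA pool at the basal membrane, perhaps at adhesions, and both assays average it away. In endothelial cells, DLC1 can suppress Rho there without changing total RhoA-GTP. Nocodazole shows that your assays detect a global surge, but says little about a local change. Two hairpins, rescue and the catalytic mutant are strong evidence, so I wouldn't rewrite this as Rho-independent.

Image dTomato-2xrGBD, which binds endogenous active Rho of any isoform, in TIRF with far-red paxillin. Measure the whole footprint, then adhesion masks against the surrounding membrane, normalizing rGBD to an inert membrane marker. Compare control, knockdown and both rescues over three independent experiments, matching adhesion sizes and sensor expression. A resting difference after knockdown may be hard to resolve, so also pilot a thrombin time course. Dividing by each cell's baseline compares those responses but erases resting differences. Meanwhile, reanalyze your FRET images, comparing the cell edge and fiber ends with the interior. A negative won't settle it, since cytosolic signal can swamp the membrane.

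Less likely, the difference depends on conditions. If traction was measured on soft gels and Rho on plastic or glass, stiffness could mask it, so match substrate and confluence. DLC1 also acts weakly on Cdc42, which is worth a pull-down if local Rho is flat.

The fallback is functional: test whether partial RhoA knockdown preferentially removes the extra traction, since ROCK inhibition relaxes almost anything. Then rescue with tensin-binding-defective DLC1, checking its localization and GAP activity. Keep expression near endogenous, since excess GAP can inhibit basal Rho without reaching adhesions. If it fails, but works when tethered to adhesions by the FAK targeting domain, you have good evidence for both local control and your tensin model.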